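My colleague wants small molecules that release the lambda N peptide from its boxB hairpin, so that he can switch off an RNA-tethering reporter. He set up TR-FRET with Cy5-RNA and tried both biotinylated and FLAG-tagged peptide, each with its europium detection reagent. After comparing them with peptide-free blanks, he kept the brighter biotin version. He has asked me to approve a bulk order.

TR-FRET reports proximity, whether or not the intended binding site causes it, so blanks cannot justify this order. Streptavidin detection can produce bright signal that inhibitors barely displace. That behavior is known from Tat-TAR and needs checking for boxB. In both formats, he should measure the 665/615 nm emission ratio after substituting a binding-defective loop mutant or arginine-substituted peptide. Each should approach background. Excess unlabeled wild-type partners should compete, while unlabeled mutants should not. He should buy a format that passes, even if it is dimmer.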